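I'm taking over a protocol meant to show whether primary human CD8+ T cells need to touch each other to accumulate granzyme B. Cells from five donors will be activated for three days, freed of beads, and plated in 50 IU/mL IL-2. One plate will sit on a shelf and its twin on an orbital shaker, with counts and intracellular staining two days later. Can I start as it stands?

The design assumes that a state established beforehand will hold while the surroundings change. But a cell's state may need continual upkeep, and a step that removes neighbours could remove some of that upkeep too. Granzyme B tracks activation, so if the shaker lets activation subside, I could mistake a general decline for a specific need for contact. Matching counts wouldn't reassure me, since cells can grow equally well while differing in activation.

In preactivated CD4+ cells, gentle agitation can reduce surface CD25 and ICAM-1 at this very IL-2 concentration. Loss of clustering is a plausible but untested reason. Findings vary between labs, and I can't assume that they carry over to CD8+ cells or an orbital shaker.

So the protocol needs an addition before I start. I'll measure both markers at plating and at 48 hours, taking intensity as well as percent positive, because cells can dim without leaving the positive gate. I'll compare shaker with shelf within each donor, and score clustering and viability. I'll also add static wells with an LFA-1 blocking antibody, to limit contact without motion. If shaking lowers the markers, I'll attribute any granzyme difference jointly to agitation, contact and activation state.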